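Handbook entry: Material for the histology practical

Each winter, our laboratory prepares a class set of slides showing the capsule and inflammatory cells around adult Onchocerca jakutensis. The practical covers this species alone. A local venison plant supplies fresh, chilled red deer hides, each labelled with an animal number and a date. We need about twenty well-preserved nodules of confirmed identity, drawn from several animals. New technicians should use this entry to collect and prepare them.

Hides are an inadequate source when a project needs O. flexuosa or an account of which species the deer carry, because that worm's nodules generally stay in the carcass's back fascia at skinning. This practical needs only O. jakutensis, whose nodules come off attached to the hide. The usual delivery is therefore suitable, and no carcass access is needed.

1. Log each hide and process it on the day it arrives, without freezing it. Decay and ice crystals both spoil the cellular detail that students need to see.

2. Spread the hide flesh side up under good light, and examine it by eye and with gloved fingers. Concentrate on the lower back and thighs, where these nodules are most likely to be found.

3. Cut out each nodule with a small margin of tissue, so that the capsule stays intact. Record the animal and body region to keep every slide traceable.

4. Open one end with clean instruments and remove some worm material. Keep part for morphology and part in ethanol for DNA. Do this before fixation, because formalin damages DNA.

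5. Fix the remainder in at least ten volumes of 10% neutral buffered formalin for 24 to 48 hours, handling it in a fume hood. Slice thick nodules so that the fixative reaches the centre.

6. Confirm the species by morphology and nd5 or cox1 sequencing. A nodule's position does not reliably identify the worm inside.

7. Embed confirmed nodules in paraffin, section them, and stain with haematoxylin and eosin. Check one section per block before cutting the class set, since some levels will miss the worm.

8. Label the slides with species, host and nodule number, and store the blocks with their identification records. Broken slides can then be replaced without another collection.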